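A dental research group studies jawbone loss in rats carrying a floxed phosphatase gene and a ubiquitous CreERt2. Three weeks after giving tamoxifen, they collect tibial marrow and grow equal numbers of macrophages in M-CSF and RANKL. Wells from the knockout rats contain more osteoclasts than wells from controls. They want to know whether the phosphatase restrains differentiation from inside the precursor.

Each count arises from cells that first lived in a rat and then differentiated in a dish. Deletion throughout the body can change hormones and stroma, which may prime or enrich precursors before collection. In a simple additive model, the excess is therefore I + H, where I is the intrinsic effect and H is the effect of that history.

More rats only measure the sum more precisely, and defined medium does not remove H. The entire excess could appear with I equal to zero.

To isolate I, give the cells identical histories. Take macrophages from rats never given tamoxifen, divide each preparation between 4-hydroxytamoxifen and vehicle, confirm protein loss, and then add RANKL. In Cre-positive cells, treated minus vehicle gives I + T, where T is the drug's own effect. In Cre-negative cells it gives T. Subtracting leaves I.

Compare the confidence interval for I with the original excess. Agreement supports an intrinsic role, while a narrow interval around zero favours action in other cells. Evidence for such carry-over comes from one kinase family in mice, so rats need this direct check.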